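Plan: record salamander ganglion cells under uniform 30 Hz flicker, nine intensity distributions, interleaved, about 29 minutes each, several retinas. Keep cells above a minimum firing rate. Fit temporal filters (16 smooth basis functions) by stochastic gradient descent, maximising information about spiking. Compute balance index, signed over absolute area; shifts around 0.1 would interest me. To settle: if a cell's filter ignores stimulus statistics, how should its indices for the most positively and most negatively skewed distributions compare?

If I ended up reporting a false shift, where would it have come from? I would first suspect the estimator, since skewed stimuli bias a spike-triggered average even when the filter is fixed. Maximising information avoids that bias for a cell described by one filter and a nonlinearity, even if the nonlinearity changes. A strongly ON-OFF cell with two filters could shift its best single fit, but that is a departure from the single fixed filter being posited.

Next I would suspect fitting noise, which interleaving cannot remove. Each condition supplies about 52,000 frames, and even one to a few spikes per second gives roughly 2,000 to 5,000 spikes for only 16 coefficients. I would roughly estimate index errors of a few hundredths. Optimiser scatter should be small after convergence, and split-half fits would reveal its size. An occasional marginal cell might differ by 0.1, but a consistent shift that large across cells is unlikely.

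I therefore expect the indices for the most positively and most negatively skewed distributions to be essentially equal, lying along the identity line across cells with scatter well below 0.1. The fitted filters need a common sign convention, because information is unchanged by flipping them.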